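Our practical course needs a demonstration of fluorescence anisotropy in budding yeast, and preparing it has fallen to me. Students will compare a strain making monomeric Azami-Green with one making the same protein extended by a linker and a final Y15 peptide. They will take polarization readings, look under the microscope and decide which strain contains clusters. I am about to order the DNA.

I will put Y15 first, or add HA behind it, because ending a protein on this tag can weaken assembly and leave both strains reading alike. That guidance comes from limited mammalian evidence, so I will try all three layouts in yeast at comparable expression and choose one whose anisotropy falls well below the untagged strain's. Students should not score by spots alone. Those apparently need an oligomerizing cargo, so our monomer may cluster invisibly. For the microscope exercise, I will also try tagged tetrameric Azami-Green.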